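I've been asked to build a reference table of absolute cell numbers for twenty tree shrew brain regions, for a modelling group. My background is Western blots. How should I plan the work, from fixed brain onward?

I'd use the isotropic fractionator, which turns each region into a uniform suspension of countable nuclei. Keep one hemisphere of every animal unsliced as a control, because slicing and subdividing can leave counts substantially low even when you collect every piece. First agree atlas boundaries, white matter handling and neuron versus total counts with the modellers. Plan on four to six animals, after practising on mouse brain and checking against published totals.

Use perfused brains postfixed in 4% paraformaldehyde for a consistent period, about two weeks. Cut one hemisphere into 0.5 to 1 mm slices, then photograph, dissect and weigh each region, keeping all leftovers. From the other, dissect and count each major structure whole, matching the outer boundaries.

Grind each region in a glass homogenizer with 40 mM sodium citrate and 1% Triton X-100. Unlike in a lysate, nuclei must stay intact, so check as you go. Add DAPI at about 1 µg/ml, record the volume and count at least four well-mixed hemocytometer aliquots, aiming for variation below 10%. Concentration times volume gives total cells. Immunostain an aliquot for NeuN and score at least 500 nuclei for the neuronal fraction, remembering that Purkinje and mitral cells are negative.

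For each animal and structure, divide the intact total by the sum of its pieces, leftovers included. Multiply its regional counts by that factor before averaging, and check that factors are similar across animals. This assumes symmetric hemispheres and equal proportional loss.

For regions too small to dissect reliably, use optical fractionator stereology on additional brains, without this correction. Report individual raw and corrected values, factors, means, standard deviations and masses, stating whether numbers are per hemisphere.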